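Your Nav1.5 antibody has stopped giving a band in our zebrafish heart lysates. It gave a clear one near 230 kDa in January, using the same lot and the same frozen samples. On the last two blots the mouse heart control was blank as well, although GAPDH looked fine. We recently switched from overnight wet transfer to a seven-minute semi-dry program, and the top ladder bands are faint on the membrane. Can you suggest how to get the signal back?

The new transfer program is the most likely cause. Seven minutes of semi-dry transfer often leaves a 230 kDa membrane protein in the gel, while small proteins such as GAPDH transfer well. The faint upper ladder bands and blank mouse control both fit, so I would go back to your January wet transfer before replacing the antibody.

Use a 6 to 7.5% gel, a low-percentage gradient or a 3 to 8% Tris-acetate gel. Transfer to 0.45 µm PVDF, activated in methanol, at 30 V for about 16 hours at 4°C. Standard Tris-glycine buffer with methanol reduced to 10% and 0.02 to 0.05% SDS helps large proteins leave the gel. Load 20 to 40 µg per lane, include the mouse control, and use freshly diluted antibody at your January concentration.

To confirm the cause in one experiment, run duplicate lanes, cut the gel in half, and transfer one half by each method. Stain the membranes with Ponceau S before blocking and the gels with Coomassie. Large proteins left in the semi-dry gel and missing from its membrane would settle it.

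If you need to keep the semi-dry system, use its high molecular weight program or extend the run within the manufacturer's limits, with a thin, low-percentage gel. Check it against wet transfer before using it for quantification.

If large proteins transfer well but the band is still missing, look at sample handling next. Nav1.5 can aggregate when boiled and degrade with repeated thawing, so prepare fresh lysate with protease inhibitors and warm it in sample buffer at 37°C for 30 minutes. Also try fresh secondary antibody and substrate, especially if your GAPDH blot uses a different secondary.

Should fresh mouse heart lysate remain blank after that, the antibody may have deteriorated in storage. Send us the lot number, storage details, and images of the Ponceau stain and January blot so that we can look into a replacement.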